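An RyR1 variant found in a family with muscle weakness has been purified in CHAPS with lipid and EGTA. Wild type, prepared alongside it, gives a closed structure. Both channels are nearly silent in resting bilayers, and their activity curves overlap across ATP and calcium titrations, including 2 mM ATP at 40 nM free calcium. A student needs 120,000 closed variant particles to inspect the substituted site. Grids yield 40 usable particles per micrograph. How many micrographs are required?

The answer follows from what sets the fraction of closed particles.

1. Treat the channel as having two states. If G is the free energy of open minus closed in a resting membrane, the open fraction is 1/(1 + exp(G/RT)), where R is the gas constant and T is absolute temperature. A large positive G keeps the channel shut.

2. Let a mutation lower this gap by M, and let the preparation lower it by D. In this simple model, the gap on the grid is G − M − D. CHAPS with lipid appears to make D positive, although the detergent's own contribution is not firmly isolated.

3. Identify when resting recordings mislead. Both G − M and G − D can be comfortably positive while G − M − D is negative. A sensitized mutant then looks closed in bilayers, and wild type looks closed on grids, yet the mutant freezes mostly open. This requires an appreciable M.

4. Look for M under mild stimulation, which narrows the gap enough for differences to show. Here the variant matches wild type with ATP at low calcium and throughout the titrations. It is not sensitized, so M is approximately zero.

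5. Substitute that value. The variant's gap on the grid becomes G − D, the same as that of wild type, which is closed in this preparation. The ordinary expectation of a closed variant holds.

6. Convert to micrographs. Each supplies p × f wanted particles, where p is the usable yield and f is the closed fraction, so N particles require N/(p × f). With f near one, this gives 120,000/40, or about 3,000 micrographs, plus the customary margin.

7. Collect as usual, using the same grid support and processing as for wild type. Update f from the first classification, confirm closure from the inner helices and gate radius, and compare the two closed maps at the substituted site.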